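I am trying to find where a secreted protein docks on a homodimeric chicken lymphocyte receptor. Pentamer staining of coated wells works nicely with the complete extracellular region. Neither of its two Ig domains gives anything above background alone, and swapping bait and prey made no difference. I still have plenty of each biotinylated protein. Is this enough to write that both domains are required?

No, because separating a homodimer's domains can produce false negatives in this assay that survive swapping orientations. Take both negative domains to surface plasmon resonance. Capture them on streptavidin alongside equimolar complete ectodomain and a tag-only reference, then flow over freshly gel-filtered monomeric partner, from a tenth to ten times the intact KD. Fit the reference-subtracted plateaus. Specific saturation with roughly the intact KD assigns the main site to that domain, although dimerisation could still matter. There is little evidence on how reliably this recovers binding, so repeat either outcome with new preparations.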